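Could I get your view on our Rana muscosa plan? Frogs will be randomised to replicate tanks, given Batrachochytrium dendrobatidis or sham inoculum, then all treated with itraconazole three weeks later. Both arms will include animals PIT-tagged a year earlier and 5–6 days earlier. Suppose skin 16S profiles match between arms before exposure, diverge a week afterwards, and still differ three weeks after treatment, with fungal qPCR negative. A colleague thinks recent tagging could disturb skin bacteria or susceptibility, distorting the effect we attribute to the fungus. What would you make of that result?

Inserting a PIT tag involves handling and a small wound, and either could briefly alter skin secretions, bacteria or immune responses. To produce a false fungal effect, however, tagging would have to act differently in the two arms. Both contain recently tagged frogs, allocation is random, and the profiles match before exposure. A tagging disturbance should therefore appear in both arms and fade with healing, whereas the observed difference appears only after inoculation and is still present about six weeks later. Explaining that by tagging would take a large chance imbalance together with a delayed, lasting response, which is unlikely.

The subtler possibility is that recent tagging makes frogs more susceptible and so enlarges the response. That would still be an effect of the fungus, although its size might not carry over to untagged animals. Rana muscosa is already highly susceptible, so a small wound is unlikely to decide the outcome. The frogs tagged a year earlier provide a direct check, since similar fungal loads and a similar community shift in both tagging groups would leave little room for the concern.

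Itraconazole could also alter the skin community, but both arms receive it and the divergence precedes it. It cannot explain the initial change, though the later comparison describes recovery in treated animals.

The result is best read as showing that exposure to the fungus changed the skin bacterial community, and that clearing detectable infection did not restore it to the sham state within three weeks. It does not show that the change is permanent or harmful. The plan can go ahead as it stands, with tagging groups balanced across tanks and tagging history included in the analysis.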